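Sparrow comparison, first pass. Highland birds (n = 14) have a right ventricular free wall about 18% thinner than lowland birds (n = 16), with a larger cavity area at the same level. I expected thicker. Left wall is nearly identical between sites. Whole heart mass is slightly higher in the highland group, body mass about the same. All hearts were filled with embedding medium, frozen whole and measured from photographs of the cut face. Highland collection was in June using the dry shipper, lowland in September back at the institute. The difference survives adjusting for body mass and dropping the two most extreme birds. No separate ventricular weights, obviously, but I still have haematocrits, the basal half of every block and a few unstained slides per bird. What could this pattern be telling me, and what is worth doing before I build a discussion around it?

My first suspicion is that the highland right ventricles were more distended when they froze. A thinner wall around a larger cavity, with the stiffer left wall unchanged, is just what extra embedding medium would produce. A different delay before freezing could contribute by changing contraction state. Because site and preparation are completely confounded, adjusting for body mass or dropping extremes can't remove this.

Real dilation is possible, from pulmonary hypertension or greater volume load, and the heavier hearts leave room for more right ventricular muscle despite a thinner wall. Check that they were weighed blotted and before filling, though. June versus September also brings differences in breeding condition, moult and age.

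The most useful next step is to trace the cross-sectional muscle area of the right free wall on your existing photographs, blind to site, and divide it by that of the left ventricle plus septum. Measure the wall's length along its midline too. Stretch changes area much less than thickness, so a longer, thinner wall with similar area suggests distension, while clearly greater area suggests growth. Confirm from landmarks that the cuts are at comparable levels and angles, and ask whoever collected them how each batch was filled. Even one stroke volume of medium can rupture the right wall during freezing, probably because the medium expands, so look for splits and exclude torn hearts.

Then use the slides for wheat germ agglutinin staining, to compare transversely cut myocytes in the right and left walls, and picrosirius red for fibrosis. Look at ice damage first, since slow freezing in a dry shipper can distort cell size. Higher haematocrit would support a hypoxic response, but wouldn't validate the geometry. Once you have all the sections you need, you could thaw the basal halves, remove the atria and weigh the two ventricular portions, giving a partial mass ratio independent of filling.

If area and mass agree, build the discussion on those and report thickness as sensitive to preparation. To claim dilation, you would first need to put a few lowland hearts through both protocols. For future collections, fill each ventricle with half its predicted stroke volume: 0.5 × 0.175 × M^1.05 mL, where M is heart mass in grams. The best fraction is uncertain in hearts this small, so try spares first and reduce it if walls tear.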